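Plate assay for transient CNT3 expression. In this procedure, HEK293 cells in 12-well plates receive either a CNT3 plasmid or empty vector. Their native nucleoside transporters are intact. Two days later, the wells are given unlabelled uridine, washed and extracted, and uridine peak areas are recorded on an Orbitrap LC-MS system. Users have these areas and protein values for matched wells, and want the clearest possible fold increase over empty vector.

Most people would first add dipyridamole to silence ENT1 and ENT2. However, an Orbitrap cannot distinguish supplied uridine from the cells' own, and blocking exit may trap that pool in empty-vector wells. The mechanism is unconfirmed, but controls can rise severalfold while the CNT3 signal only doubles.

1. Test both plasmids with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole. Experience with inducible lines favours NBMPR, which blocks ENT1 and keeps controls low, but this format needs its own check.
2. Include uridine-free wells for every condition, since an inhibitor that raises these points to endogenous retention.
3. Give 10 µM uridine for 10 minutes at 37 °C, wash four times with ice-cold buffer, and extract with methanol. Identical handling keeps the ratios comparable.
4. Divide the protein-normalised CNT3 signal by the empty-vector signal and keep the condition with the highest ratio. Leave blanks unsubtracted, because a tiny remainder makes an unreliable denominator.
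5. Choose afresh for every substrate, because dipyridamole can give the best ratio with gemcitabine.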